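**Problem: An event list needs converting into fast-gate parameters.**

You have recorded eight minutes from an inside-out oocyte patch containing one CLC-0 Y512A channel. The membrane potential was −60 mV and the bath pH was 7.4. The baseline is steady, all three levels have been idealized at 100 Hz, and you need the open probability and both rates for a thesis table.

A quick calculation would understate open probability and opening rate while giving a reassuringly normal closing rate. If inactivation occupies a tenth of the time, a true probability of 0.6 becomes 0.54, and opening appears about 20% slower.

**Cause:** Y512A still inactivates frequently here. Slow closures shorter than 200 ms are easily mistaken for long fast closures.

**Remedy:** Fit the initial straight segment of the semilog cumulative zero-current dwell distribution to find τ₀. Exclude whole closures beyond 5τ₀, roughly 50 ms, including both bordering transitions. From the surviving times T and counts N, compute Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), opening rate (N₀₁ + N₁₂)/(2T₀ + T₁), and closing rate (N₂₁ + N₁₀)/(2T₂ + T₁).

**Verification:** Occupancies should approach (1−Po)², 2Po(1−Po) and Po². Because the threshold is only a working rule, repeat between 4τ₀ and 10τ₀, reporting the spread and excluded time.

**If trouble persists:** Model inactivated states explicitly, or record from the much cleaner C212S. No threshold catches inactivations as brief as fast closures.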